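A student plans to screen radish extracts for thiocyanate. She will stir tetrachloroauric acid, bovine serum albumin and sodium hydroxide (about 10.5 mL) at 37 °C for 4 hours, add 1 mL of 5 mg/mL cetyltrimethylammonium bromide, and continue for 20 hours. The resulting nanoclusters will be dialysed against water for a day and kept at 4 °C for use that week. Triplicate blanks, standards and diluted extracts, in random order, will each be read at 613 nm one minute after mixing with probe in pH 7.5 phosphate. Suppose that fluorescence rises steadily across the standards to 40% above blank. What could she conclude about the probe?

The first thing to ask is whether anything besides thiocyanate could produce a steady rise across her standards. Surfactant-treated protein clusters can drift in brightness as they settle or rearrange after dilution. To explain her result, though, the drift would have to be large and follow concentration. She reads every tube at one minute, in random order and in the same buffer, so ageing of the probe or lamp drift would add scatter without creating an orderly 40% rise.

I also wondered about cold storage, because CTAB can crystallise below about 25 °C. She adds only 5 mg, however, giving roughly 1.2 mM before dialysis. Much of that should bind to the albumin, and dialysis lowers the free portion further, so substantial crystallisation is unlikely. Any modest change in the stock would also be shared by the blanks and standards read that day.

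The remaining question is how far the result carries over to radish. Extracts contain glucosinolates, isothiocyanates and thiols, and some of these could interact with gold or albumin. Whether they matter depends on her dilution and can't be learned from the standards. They are absent from those standards, however, so they cannot account for the rise she sees there.

She can reasonably conclude that the preparation works as a turn-on probe, brightening with thiocyanate concentration over the tested range in pH 7.5 phosphate at one minute. A 40% rise is a usable response for calibration, with the detection limit set by the slope and the scatter of her blanks. It doesn't by itself establish the mechanism or selectivity. She can go ahead with the screen using same-day standards, checking spike recovery and agreement between two dilutions of a representative extract before treating the radish readings as concentrations.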